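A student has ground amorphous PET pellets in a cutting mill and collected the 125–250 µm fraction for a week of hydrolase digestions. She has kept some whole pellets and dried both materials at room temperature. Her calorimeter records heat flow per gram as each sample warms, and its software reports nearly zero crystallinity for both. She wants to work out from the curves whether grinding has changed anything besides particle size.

Measure how far the heat capacity rises at the glass transition in both powder and pellets. The reason follows from how each part of PET responds to heating.

A gram of PET contains crystalline, mobile amorphous and rigid amorphous fractions, so Xc + MAF + RAF = 1. Melting absorbs ΔHm, which includes crystals formed during the scan with the release of ΔHcc. Fully crystalline PET takes 140 J/g to melt, so the initial crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).

This fixes only the sum MAF + RAF. Grinding can exchange easily digested MAF for resistant RAF and leave that sum intact, so a second measurement is necessary.

At the glass transition, only mobile chains gain freedom of movement. Entirely mobile PET gains 0.405 J/(g·K) in heat capacity, so MAF = ΔCp/(0.405 J/(g·K)), and RAF = 1 − Xc − MAF follows. Because heat flow equals heat capacity times heating rate, ΔCp is the step in W/g divided by the rate in K/s.

The procedure follows from these relations.

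1. Calibrate heat capacity, then heat triplicate 5–10 mg samples of each material from 0 to 300 °C at 10 °C/min. Only the first heating preserves the effects of grinding.

2. Read the step between baselines extrapolated to its midpoint. If relaxation or cold crystallization distorts them, switch to a modulated scan's reversing signal.

3. Solve for all three fractions and require each to match the pellets. Tentative, unvalidated margins are three percentage points for Xc and five for MAF and RAF. Refine them from replicates, since a ΔCp error of 0.02 J/(g·K) alone produces five points.

4. Replace failing powder using pellets pre-frozen in liquid nitrogen and milled cold.

These equations describe whole particles, whereas enzymes work at surfaces, and they set no ceiling on conversion. Support for the link to yield is still slight, so hydrolyze pre-frozen and uncooled 125–250 µm powders and check whether product release rises with MAF.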